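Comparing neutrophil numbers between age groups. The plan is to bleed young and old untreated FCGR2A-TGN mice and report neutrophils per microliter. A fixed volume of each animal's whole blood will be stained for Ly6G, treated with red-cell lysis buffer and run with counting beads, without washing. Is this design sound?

1. Check whether cells pass through a selection. Negative selection in this strain can yield fewer neutrophils unless donors are platelet-depleted, possibly because platelet-bound cells are removed. Here whole blood goes to the cytometer, so nothing is selected away.
2. Count all Ly6G-positive neutrophils, including any carrying platelets, and convert to concentration with the beads, because all belong in the total.
3. Leave the donors untreated, since depletion might itself shift the circulating count you want. Proceed with the design as written.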